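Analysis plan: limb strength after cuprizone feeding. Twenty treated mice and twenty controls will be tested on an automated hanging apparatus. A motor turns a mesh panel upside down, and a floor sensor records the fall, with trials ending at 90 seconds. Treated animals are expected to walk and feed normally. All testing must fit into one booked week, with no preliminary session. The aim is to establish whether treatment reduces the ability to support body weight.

Sensor times alone cannot meet this aim. Mesh lets an impaired mouse stay put, anchored by its hind paws and tail, for as long as a control spends climbing. Since no pilot is possible, we will schedule two tasks.

Mesh trials will be filmed and scored for time moving, hind paw hooking and tail wrapping.

Each mouse will also have three trials, capped at 60 seconds, on a metal rod 3 mm thick and about 90 cm long, fixed between posts roughly 60 cm above padding. We will record fall time, hind paw lifting, travel and arrival at a post. Arrival will count as success however quickly it occurs.

Trials will be analysed separately, since controls alone may improve. We will use Welch's test or, if successes are common, survival analysis with successes censored at 60 seconds. Interpretation requires that most practised controls succeed and that the footage agrees with the times, because support for this approach comes from one mutant line.

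A rod deficit will be reported as impairment of strength, coordination or trunk control, even if mesh times match.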